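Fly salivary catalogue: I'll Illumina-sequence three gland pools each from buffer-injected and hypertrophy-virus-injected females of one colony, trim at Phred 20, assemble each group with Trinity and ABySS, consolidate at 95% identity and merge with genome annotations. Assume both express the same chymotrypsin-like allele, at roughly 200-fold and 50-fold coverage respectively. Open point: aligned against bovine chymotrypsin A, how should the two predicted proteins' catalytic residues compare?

Let's trace where a predicted residue comes from. The sequencer reads cDNA bases, the assembler builds a consensus from overlapping reads, and we translate it. Expression sets how many reads support each codon, but it doesn't change the codon. With the same allele in both groups, any difference would have to arise from RNA editing, for which we have no particular reason here, or from our processing.

Could the lower coverage introduce one? Phred 20 corresponds to a 1% error probability, and most retained bases will be better than that. At 50-fold coverage we expect roughly half an erroneous read per position at worst, against dozens of correct ones. Changing the consensus would take a severe local coverage hole or a systematic error. Both 50-fold and 200-fold are comfortable depths for a transcript of about a kilobase.

Could another sequence stand in for ours? Flies have many serine proteases, including inactive homologues, and consolidation at 95% could retain a close paralogue or an annotated model as the representative. But that relative would have to be nearly identical overall and yet differ at a catalytic position, which is unlikely. Viral transcripts mainly take up reads, and our stated coverage already allows for that. If the allele had no real read support, merging could still supply a genome-derived sequence, but here we have ample support in both groups.

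We should therefore see identical catalytic residues in the two predicted proteins. For an ordinary active chymotrypsin-like enzyme, both will have histidine, aspartate and serine aligned with bovine His57, Asp102 and Ser195, although their raw position numbers will differ from the bovine ones. If the allele carries a substitution, both will share it. An apparent mismatch between groups should send us to the mapped reads to look for an assembly or alignment error before we credit the virus.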